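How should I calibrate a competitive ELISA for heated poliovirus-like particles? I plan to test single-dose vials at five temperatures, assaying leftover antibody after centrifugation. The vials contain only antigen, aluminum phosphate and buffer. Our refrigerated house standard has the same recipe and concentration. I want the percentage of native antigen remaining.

Best answer: Dissolved ingredients follow your supernatant onto the plate, and these can mislead when they suppress detection in samples but not in standards. Thimerosal is an example. It can lower the top signal and change the slope, probably via coating antigen or antibody, so a preservative-free standard may overstate potency.

That requires a mismatch, and you have none. Your vials contain no preservative, and the standard shares every ingredient.

Use the house standard for all five temperatures. Dilute everything identically in roughly twofold steps, fit a four-parameter curve to the standard, and apply its plateaus and slope to the samples. Divide the standard's midpoint concentration by each sample's and multiply by 100.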